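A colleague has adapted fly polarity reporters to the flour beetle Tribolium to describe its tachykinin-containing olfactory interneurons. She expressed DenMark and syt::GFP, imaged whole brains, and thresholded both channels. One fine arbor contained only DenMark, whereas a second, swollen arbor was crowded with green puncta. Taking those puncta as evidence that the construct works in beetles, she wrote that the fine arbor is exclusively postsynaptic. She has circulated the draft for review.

A peptidergic neuron can keep two vesicle populations in different places, and syt::GFP may chiefly mark the dense-core population that carries peptide. Small clear vesicles, which release classical transmitter, can go undetected. The swollen arbor thus proves that the construct is expressed, but it does not prove that small synapses on the fine arbor would be visible. For now, the draft should describe likely input and leave synaptic output open.

The most valuable addition is nsyb::GFP, compared region by region with tachykinin staining and the existing markers. Trace individually labeled cells with a membrane marker first, since one cell's axon crossing another's dendrite can imitate a mixed branch.

Then make separate calls for input, synaptic output and peptide release. If the fine arbor has DenMark and nsyb::GFP but no peptide, it probably both receives and makes synapses. If it still has only DenMark, the input reading is supported. A branch carrying every marker is probably mixed and also secretes peptide, while peptide-filled swellings lacking DenMark suggest secretion that may be non-synaptic. Discount smooth, weak label on the main neurite as likely transport.

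Settle any disputed region with immunogold electron microscopy of serial sections. Accept clear-vesicle clusters or dense bars opposite a postsynaptic thickening, without insisting on T-bars. Include the thin stretches between swellings, which can hold a sizable minority of synapses. Should the antibody fail, express a peptide that has a reliable antibody and whose native projections can be told apart. A 30-minute incubation in 0.4% tannic acid before fixation will capture exocytosis. Treat synapse counts as minimums, because profiles with little peptide often escape labeling.

The evidence for these reporter preferences comes from staining in a single class of fly neurons. The beetle cells could be well polarized, and the marker comparison and sections are how she can find out.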